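Split-half reliability can rank local-global bias scores in the opposite order to retest reliability. In young adults tested online a week apart, reaction-time bias from a blocked Navon letter task, which directs attention to one level, retests at about 0.4. Reaction-time bias from Kimchi-Palmer matching trials, where only one of two choices matches a briefly shown figure, retests at about 0.7. Their uncorrected odd-even split-halves run the other way, roughly 0.7 against 0.4, although that gap is less certain. Choosing a trait measure by split-half alone can discard the more repeatable score.

The likely explanation is that the bias behind Navon reaction times is less stable between sessions, while the short matching task has too few trials in each half. However, practice or speed drift between fixed-order Navon blocks could also inflate split-half and lower retest without any change in true bias.

The pattern depends on the score as well as the task. Navon reaction-time bias retests poorly even in at least one much longer version. Navon accuracy retests above its split-half, though still poorly. In free-choice matching, where one option matches locally and the other globally, preference does well on both measures. Matching accuracy and free-choice reaction time retest no better than Navon.

1. By default, choose trait measures by the retest reliability of the exact score. Do not treat a low split-half from few trials as a ceiling. Uncorrected, it tends to underestimate full-length reliability, and the length-corrected value is still imprecise.
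2. For trait research, prefer 32 free-choice matching trials randomly mixed with 32 single-match trials. Show the reference figure for 250 ms, a blank for 250 ms, and then both choices until the response. Matching bias shows little or no positive correlation with Navon bias, so switching changes what you measure.
3. Score preference as the mean of global (+1) and local (-1) choices. Score single-match bias as median correct local reaction time minus median correct global reaction time.
4. For other designs, populations or longer intervals, check retest first. A workable approach is to test about 60-75 people twice, a week apart or at the interval you need, and bootstrap participants with 1,000 resamples for both correlations.

Keep a score that retests near 0.7, even if its split-half is low. If it retests near 0.3-0.4, change the task and retest before using it as a trait measure. Where trials are few and split-half is also low, try adding trials first, although that remedy is unproven.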